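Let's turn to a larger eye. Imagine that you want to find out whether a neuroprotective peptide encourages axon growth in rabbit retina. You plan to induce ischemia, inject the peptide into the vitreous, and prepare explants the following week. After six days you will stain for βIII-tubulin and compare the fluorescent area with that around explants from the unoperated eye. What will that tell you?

Only one of those eyes has been made ischemic and injected. In adult rats, that history brings more glia out of explants, and dozens express your supposed axon marker, compared with a few from unoperated eyes. Whether rabbits do likewise needs checking, but if they do, area could overstate regeneration, and we can't say by how much.

So stain GFAP and nuclei too. On coded slides, go right around each explant and count tubulin-positive, GFAP-negative fibers that get beyond 200 µm from its edge. When an axon rides along a glial process, trace it and keep it. Make that count your outcome.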